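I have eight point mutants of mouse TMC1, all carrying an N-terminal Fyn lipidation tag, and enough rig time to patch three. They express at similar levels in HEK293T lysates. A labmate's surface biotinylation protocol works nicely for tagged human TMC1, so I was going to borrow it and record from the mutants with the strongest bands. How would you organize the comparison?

I would choose them by imaging. Unlike the human protein, tagged mouse TMC1 biotinylates weakly even when it reaches the surface and passes current. Inaccessible extracellular lysines are the likely, though untested, reason. A mutation could thus strengthen your band simply by freeing a lysine.

1. Fuse mCherry to each C terminus and cotransfect EGFP-CAAX. Include the parent with and without Fyn as delivered and retained references.
2. Collect confocal sections with clear edges, picking cells blind and holding settings and threshold rules constant.
3. Per cell, sum green intensity wherever both colors exceed threshold, then divide by total above-threshold green. Expect this Manders coefficient to be around 0.5 with Fyn and near zero without.
4. Set sample size from the references' spread and rank means across independent transfections. Call differences within replicate variation ties, since close rankings are unvalidated.
5. Verify your leaders in plasma membrane fractions, normalized to Na/K-ATPase. Compare with the retained parent and probe for ER contamination.

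Patch those that pass both tests, remembering that delivery alone does not determine current.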